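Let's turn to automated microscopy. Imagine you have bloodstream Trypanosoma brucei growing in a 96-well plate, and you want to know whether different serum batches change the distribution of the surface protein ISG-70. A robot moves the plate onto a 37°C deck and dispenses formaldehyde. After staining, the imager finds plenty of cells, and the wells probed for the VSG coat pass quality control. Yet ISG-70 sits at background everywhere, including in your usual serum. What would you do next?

You would reprogram the robot so that the cells are already cold when the fixative arrives. Picture the coat as tall, swaying trees, with ISG-70 as a shrub below. We think warm fixation ties the branches together overhead, while cold fixation leaves clearings. Your quality control stains the treetops, so naturally it passes. Would Triton help? No, because it dissolves lipids, and this canopy is protein.

So transfer each sample to a deep-well block holding five volumes of ice-cold PBS, pH 7.5, with 10 millimolar glucose and 40 millimolar sucrose. Spin at four degrees, give a cold wash, and resuspend on ice. Only now do you add an equal volume of cold six percent paraformaldehyde. Allow ten minutes at zero, and wash twice. From there, you can block and stain at room temperature.

The canopy is an inference, and the supporting evidence is limited. Before committing your serum samples, prepare pilot wells at each fixation temperature and photograph them with the same exposure. If ISG-70 appears only after cold fixation, those empty images were false negatives.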